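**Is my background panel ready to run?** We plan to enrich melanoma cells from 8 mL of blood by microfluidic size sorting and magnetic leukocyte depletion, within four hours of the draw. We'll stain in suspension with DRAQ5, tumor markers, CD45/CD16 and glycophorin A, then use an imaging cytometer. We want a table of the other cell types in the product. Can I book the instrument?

**Best answer.** Look at how something gets into your table: it is big enough, escapes an antibody and contains DNA. None of that requires a whole cell. A large remnant that has lost its surface passes all three tests, and the same loss makes it invisible to surface stains.

In your product, those remnants are bare nuclei. They sort with nucleated cells, give the beads nothing to hold and take up DRAQ5. You would list them as unknown cells and go shopping for antibodies.

They can be the largest background class, approaching half and well ahead of erythroblasts, though the evidence for that share is limited. So before booking, add fluorescent concanavalin A, which binds glycans of the nuclear envelope, and CD41 for megakaryocytes. The lectin can also bind cell surfaces, so titrate it on intact cells and deliberately isolated nuclei to set a threshold.

Exclude tumor-marker-positive events, then score bare nuclei as concanavalin A-positive and negative for CD45/CD16, glycophorin A and CD41. Confirm in brightfield that they lack cytoplasm. Together with leukocytes, erythroblasts and megakaryocytes, they can account for over 90% of the background.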